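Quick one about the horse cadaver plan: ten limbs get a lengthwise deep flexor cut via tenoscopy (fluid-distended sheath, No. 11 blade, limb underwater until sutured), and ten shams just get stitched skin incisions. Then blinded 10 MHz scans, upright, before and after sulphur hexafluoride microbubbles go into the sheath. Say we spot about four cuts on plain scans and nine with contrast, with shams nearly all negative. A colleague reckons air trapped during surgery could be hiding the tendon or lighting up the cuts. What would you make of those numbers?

Your colleague's mechanism is physically sound, since even a microlitre of air makes a bright echo at 10 MHz, and your shams never have their sheaths opened. The question is how much air gets in, and whether it could produce that pattern.

With the sheath distended by fluid and the portals underwater until closed, there is little route for entry. You might get stray bubbles from the tubing, at a rough guess microlitres to tens of microlitres. Hiding a few square centimetres of tendon under a half-millimetre layer would take roughly 0.1 to 0.2 ml, held in just the wrong place. In an upright limb, free millimetre-sized bubbles rise at centimetres per second, so they should reach the top of the sheath well before you scan. A substantial pocket would also show obvious reverberation and shadowing.

Air lodged in a cut would already be bright on the plain scan, which would raise your four and shrink the apparent benefit. To explain the gain, air would have to enter or unmask about five more cuts between scans. A purged syringe makes that unlikely, whereas the contrast supplies roughly 100,000 bubbles per microlitre, each small enough to enter a narrow slit. Those rise only micrometres per second and should last through a prompt examination. The nearly negative shams also show that injection alone seldom creates convincing lines.

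I would take the numbers at face value: contrast improves detection of these cuts, from about 40% to about 90%, with few false positives, most plausibly because microbubbles enter the clefts. Trapped air is an unlikely explanation given your precautions, and a look through the baseline images for reverberation is enough of a check. The size of the gain is approximate, and it applies to fresh scalpel cuts in cadavers, which may fill more readily than natural tears.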